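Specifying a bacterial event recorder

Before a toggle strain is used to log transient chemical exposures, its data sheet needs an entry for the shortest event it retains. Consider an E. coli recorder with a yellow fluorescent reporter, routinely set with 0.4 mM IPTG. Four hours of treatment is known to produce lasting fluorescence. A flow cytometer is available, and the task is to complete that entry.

Each cell that stays fluorescent after a pulse has crossed the circuit's tipping point. How soon it crosses depends on inducer concentration, probably because higher doses inactivate the repressor sooner and more fully. A routine dose only has to work eventually. Shortening exposure at that dose can therefore suggest a limit of hours when five times as much would need about half an hour. The evidence for gains of this size is narrow, so measure each circuit and inducer as follows.

1. Decide what fraction of cells must switch for the recorder to be useful.
2. Vary concentration and duration together, since this matters most. Use 0.4, 1, 2 and 4 mM, each for 15, 30, 60 and 240 minutes. Compare growth with an untreated culture.
3. Wash twice and grow without IPTG for several doublings. Treat a construct lacking the feedback repressor identically. If it remains bright, residual inducer or reporter may be passing for memory.
4. Set the fluorescence threshold from uninduced cells and count the fraction above it. Pulsed cells can be severalfold dimmer than continuously induced cells and still be on.
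5. Find the shortest adequate pulse at each concentration. Extend the range until more IPTG brings no benefit or becomes toxic, then sample more finely near the boundary. Small dose increases can miss the threshold, and the eventual plateau may leave many cells off. Where speed has already plateaued, expect no further gain.
6. Follow persistence under the intended growth conditions, because a signal maintained by regular subculturing may fade in an undiluted culture.

Enter duration, concentration, switched fraction and time since washout together. If only one dose was tested, say that higher doses may record much shorter events. Finally, judge the recorder at the concentration it will meet in service, since rapid switching under strong induction does not help it capture a weak signal.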